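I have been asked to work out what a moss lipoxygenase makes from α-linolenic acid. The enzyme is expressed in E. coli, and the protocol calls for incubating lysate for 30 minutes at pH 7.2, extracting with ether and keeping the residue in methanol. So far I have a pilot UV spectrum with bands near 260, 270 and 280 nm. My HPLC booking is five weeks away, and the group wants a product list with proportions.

Those bands suggest a conjugated triene, so a leukotriene A-type epoxide is possible. My instinct says it would be gone in seconds, like leukotriene A4. Yet some 15,16-epoxytriene from this substrate apparently survives such an incubation and ether extraction. Five weeks in methanol could turn it into equal amounts of two 9-methoxy-16-hydroxy diastereomers, which I might credit to the moss enzyme.

I will therefore change the storage step. After extracting with minimal acid, I will remove water, evaporate without heat and dissolve the residue in about 1 mL of dry acetonitrile. That goes under argon in amber glass at −80°C. A separate aliquot goes into methanol.

On analysis day, I will keep methanol contact brief during reduction and esterification, separate the esters on silica and identify the peaks by GC/MS. The silylated methyl esters have masses of 410 for adducts and 468 for diols. A 1:1 methoxy pair confined to the methanol vial would point to surviving epoxide. Acetonitrile storage is untested, so I should also borrow an afternoon on the instrument to run fresh extract.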